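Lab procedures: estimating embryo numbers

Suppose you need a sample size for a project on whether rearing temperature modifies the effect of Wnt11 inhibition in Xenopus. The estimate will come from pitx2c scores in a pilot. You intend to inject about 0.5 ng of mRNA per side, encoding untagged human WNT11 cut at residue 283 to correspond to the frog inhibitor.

1. Change the human endpoint to 271 before the pilot. As mRNA in Xenopus, 283 inhibits weakly, so you would budget embryos around a needlessly small effect.

2. Include frog Wnt11b at 282 residues as the benchmark. Human 271 roughly matches it, and trimming the frog protein by 12 weakens it.

3. Add full-length and injection controls, and score pitx2c at stages 30–32. Keep absent and bilateral expression separate, because they typically reflect inhibition and excess signaling, respectively.

4. Base your calculation on the absent-expression frequencies from human 271 and the injection control.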